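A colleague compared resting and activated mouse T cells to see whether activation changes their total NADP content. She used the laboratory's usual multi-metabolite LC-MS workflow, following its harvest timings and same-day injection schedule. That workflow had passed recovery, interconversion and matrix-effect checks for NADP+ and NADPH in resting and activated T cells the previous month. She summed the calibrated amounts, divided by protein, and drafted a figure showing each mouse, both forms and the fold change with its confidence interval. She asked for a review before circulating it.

The analysis is sound, and the figure can go out.

With any claim about this pool, a reviewer should ask whether the measurement was shown to work for both cofactors in comparable material. General profiling methods often have no such evidence behind them. The two forms may then decay, interconvert or ionize differently in each group, and a tidy, significant result may have the wrong sign. In that event I would compare it with neighboring metabolites and request a cofactor-specific measurement on newly harvested cells.

Last month's checks settle the matter here. They covered activated as well as resting cells, which is important because activation changes cell composition considerably. She also kept to the procedure that was tested, so the validation applies to her samples. Measuring other metabolites in the same injection does not weaken it, and repeating the work would use more mice without a reason.

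Her calculation correctly adds molar amounts, and the figure displays the variation between animals. She should report the change as calculated, expressed per unit protein, and reference the validation record.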